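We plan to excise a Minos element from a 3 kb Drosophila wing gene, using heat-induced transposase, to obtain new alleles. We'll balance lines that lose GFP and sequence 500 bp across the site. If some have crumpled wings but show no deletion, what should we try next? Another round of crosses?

Before making more lines, consider how little of each you'll have read. Your assay inspects the spot where the chromosome broke, but repair can probably leave errors farther along. A wing allele with damage beyond your primers would look like a background mutant, and you'd throw away what you set out to make.

With P elements, a line with no transposon remnant can carry an indel of just a few bases 1–2 kb away. The evidence is thin, and for Minos this is only a suspicion, but you can check it in the lines you'll already have.

From homozygotes, amplify overlapping fragments covering the whole gene, its promoter and at least 2 kb on each side of the site. Sequence them all, even those of normal size, alongside the parental insertion stock and background strain. Confirm any unique change with a fresh PCR, and keep the crumpled lines until that's done.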